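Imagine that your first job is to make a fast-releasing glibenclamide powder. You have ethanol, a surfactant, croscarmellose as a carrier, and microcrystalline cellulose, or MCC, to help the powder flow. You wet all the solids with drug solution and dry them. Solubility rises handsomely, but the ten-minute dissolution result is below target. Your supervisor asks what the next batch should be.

Many of you would add surfactant. First, though, change when the MCC goes in. Drying drug solution on it can hasten or delay release, and where it delays release, more surfactant may be useless. Even a highly soluble, mostly amorphous product can dissolve slowly.

Take one part drug and 0.25 to 0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol. Knead that into 2.5 parts croscarmellose only. Dry for a day at 40 °C, and sieve to 0.3–0.85 mm. Now add your MCC, dry, until Carr's index is about 20% or less. That index is 100 times the difference between tapped and bulk density, divided by tapped density.

Will this win? It could roughly double early release, but the recipe rests on ezetimibe alone, and findings vary between labs for unknown reasons. So you run three preparations in the paddle apparatus: this one, a simple dry blend, and the same composition with MCC present during drying, sieved to the same granule size. Let the early samples choose your route, and then your surfactant level.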